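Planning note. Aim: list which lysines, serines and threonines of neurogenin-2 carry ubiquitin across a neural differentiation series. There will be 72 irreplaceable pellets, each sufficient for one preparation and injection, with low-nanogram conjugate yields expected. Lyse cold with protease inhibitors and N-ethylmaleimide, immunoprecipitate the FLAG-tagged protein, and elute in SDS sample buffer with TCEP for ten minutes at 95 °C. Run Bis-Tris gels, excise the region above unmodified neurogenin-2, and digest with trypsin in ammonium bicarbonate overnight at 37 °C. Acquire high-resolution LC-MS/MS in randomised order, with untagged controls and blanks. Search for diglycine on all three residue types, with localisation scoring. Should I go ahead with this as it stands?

The aim requires two kinds of bond to survive preparation. Ubiquitin joins lysine through a stable isopeptide bond, but joins serine and threonine through esters, which hydrolyse increasingly quickly as pH and temperature rise.

Several other concerns are already covered. Cold lysis with N-ethylmaleimide suppresses most deubiquitinases and avoids the iodoacetamide adduct that mimics diglycine. TCEP does not reduce esters. Untagged controls, blanks and randomisation address background, carryover and drift, while localisation scoring limits misassignment between neighbouring residues.

None of these protects the esters during elution or digestion. Ten minutes at 95 °C may be tolerable near neutral pH, but the buffer pH is unstated, and sample buffers for Bis-Tris gels are often around 8.5. The digest then holds the peptides overnight at 37 °C in bicarbonate, at about pH 8 and liable to drift upwards. Trimming ubiquitin to diglycine also exposes an amine that can attack the ester and release the remnant as a cyclic dipeptide. Either route restores an ordinary serine or threonine, leaving no evidence of modification.

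Loss need not be complete, and its extent cannot be calculated from these details. With low-nanogram conjugates divided among many sites, however, even partial loss could take ester-linked peptides below detection. The result would be a convincing, lysine-dominated list with clean controls, and no pellets left for a repeat.

The plan should therefore wait for a recovery pilot on expendable material. Defined serine-, threonine- and lysine-linked ubiquitin conjugates should be taken through the whole workflow at the expected input, comparing the present conditions with cooler, near-neutral elution and a shorter digest at about pH 6.5 to 7. The pellets should be committed only to a version that recovers all three linkages. As written, the protocol carries a substantial risk of irreversibly missing serine and threonine sites.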